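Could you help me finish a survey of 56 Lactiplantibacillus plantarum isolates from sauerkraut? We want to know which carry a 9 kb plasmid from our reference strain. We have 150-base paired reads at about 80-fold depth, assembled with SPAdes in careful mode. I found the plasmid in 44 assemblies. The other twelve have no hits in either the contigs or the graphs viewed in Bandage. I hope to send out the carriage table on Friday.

Hold those twelve until you have examined their reads. Your two searches amount to one check, because contigs and graph come out of the same simplification. It can erase a whole plasmid, even at 80-fold depth.

First, append the 9 kb reference to each assembly and map that isolate's trimmed reads, so sequence shared with the chromosome is flagged as ambiguous. Include confirmed carriers and a negative control, since you must establish the cutoffs yourself.

Next, tabulate covered plasmid bases over plasmid length, and median plasmid depth over median chromosomal depth. Move any isolate with essentially complete, carrier-like coverage into the positive column. A covered insertion sequence alone is not enough.

Then run plasmidSPAdes and repeat your search, especially for newly positive isolates. An empty result cannot overturn the mapping, because that program overlooks plasmids whose depth matches the chromosome's. Settle weak or patchy signals by PCR on the extracts you sequenced.

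List the rest as "not detected in the reads". If Friday comes first, report at least 44 carriers among 56, with twelve "not detected in the assembly".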